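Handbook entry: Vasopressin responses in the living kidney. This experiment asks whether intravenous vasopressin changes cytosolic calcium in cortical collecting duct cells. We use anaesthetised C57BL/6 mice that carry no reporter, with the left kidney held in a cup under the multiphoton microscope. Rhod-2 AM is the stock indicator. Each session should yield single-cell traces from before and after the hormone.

1. Micropuncture a distal tubule or adjacent interstitium and slowly infuse Rhod-2 AM, piloting 100–200 µM. Subcapsular injection loads proximal tubules but barely labels collecting ducts, even with sulfinpyrazone.
2. Load several sites, because uptake is patchy, and allow 30 minutes for de-esterification.
3. Confirm that ducts still flow and their cytoplasm outshines uninjected regions, because unloaded cells look unresponsive.
4. Record equally long baseline and vasopressin periods, because cells can spontaneously peak at roughly threefold resting fluorescence.
5. Compare changes in mean signal and peak frequency with vehicle-treated mice, because a peak alone proves nothing.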